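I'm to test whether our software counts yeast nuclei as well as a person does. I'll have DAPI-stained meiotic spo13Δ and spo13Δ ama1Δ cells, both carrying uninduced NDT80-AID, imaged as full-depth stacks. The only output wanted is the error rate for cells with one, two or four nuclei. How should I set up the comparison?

Nuclei outside the focal plane would be the obvious worry, but the stacks cover each whole cell.

I also notice a modified regulator in a mutant background. Tags can reduce a protein in ways that only mutants reveal, so they don't cancel between strains. This one lowers Ndt80 roughly tenfold even without TIR1, largely sparing wild type while giving many spo13Δ cells a second division. To credit AMA1 deletion with a rescue, I'd need protein measurements and untagged mutants.

But I'm comparing two counts of the same image. The tag may change how common each class is, yet four nuclei are four nuclei whatever produced them. I'll use these strains, hand-count cells blind to the software's answers, and report disagreement separately for each class.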